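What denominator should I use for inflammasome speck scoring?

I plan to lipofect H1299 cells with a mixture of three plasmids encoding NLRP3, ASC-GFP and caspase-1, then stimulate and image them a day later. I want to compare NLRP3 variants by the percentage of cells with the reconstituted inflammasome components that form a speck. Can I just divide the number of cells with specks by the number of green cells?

Only after checking what green predicts. In A549 cells given a routine Lipofectamine 2000 transfection, roughly half of expressing cells show all three plasmids, and extra DNA and lipid do not help. My own hunch is that some of the remainder express a reporter below detection. H1299 cells could give a different share, but any green cell lacking NLRP3 would enter your score without testing your variant.

Run a pilot with an eCFP reporter on the NLRP3 plasmid and mCherry on the caspase-1 plasmid, using 2 µg of DNA in total per million cells. Unmix the colors with single-plasmid wells. Set each color's cutoff from a well that received only the other two plasmids. The well without NLRP3 also shows how often overexpressed ASC forms specks independently of it.

For each variant, divide the triple-positive count by the green count. If that fraction is high enough for the differences you hope to resolve, keep your green denominator. If not, image enough additional fields and report triple-positive cells with specks divided by all triple-positive cells.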